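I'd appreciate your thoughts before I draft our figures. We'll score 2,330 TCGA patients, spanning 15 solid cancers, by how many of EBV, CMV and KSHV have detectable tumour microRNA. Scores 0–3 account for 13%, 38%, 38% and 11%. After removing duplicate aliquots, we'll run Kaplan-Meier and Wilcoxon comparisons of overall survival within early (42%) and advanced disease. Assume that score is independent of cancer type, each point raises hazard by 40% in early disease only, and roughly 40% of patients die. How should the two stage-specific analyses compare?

Only about a quarter of your patients have a score of 0 or 3, and the power of a survival comparison depends on that spread and on the number of deaths. Early disease contains about 980 patients, split roughly 127, 372, 372 and 108, giving the score a standard deviation of about 0.85.

Is that enough? With around 390 deaths, a rough trend statistic is ln(1.4) × 0.85 × √390, or about 5.7. Even if early-stage patients contribute only 200 deaths, it is about 4. The Wilcoxon test, in its form for censored survival data, emphasises earlier deaths and loses a little power under proportional hazards. Pooling cancers with different prognoses also softens the separation, but does not confound it, because score is independent of type. There is ample margin for both.

The early-stage curves should therefore fan out in score order, with underlying relative hazards of 1, 1.4, 2.0 and 2.7, and the overall comparison should be clearly significant, probably at p < 0.001. Individual neighbouring curves may not all differ significantly.

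The roughly 1,350 advanced-stage patients should give overlapping curves and a non-significant test, apart from the usual 5% chance of a false positive. Their per-point hazard ratio should be near 1, with a confidence interval of roughly 0.9 to 1.1. Draft two panels on matching axes, with ordered separation in early disease and none in advanced disease.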